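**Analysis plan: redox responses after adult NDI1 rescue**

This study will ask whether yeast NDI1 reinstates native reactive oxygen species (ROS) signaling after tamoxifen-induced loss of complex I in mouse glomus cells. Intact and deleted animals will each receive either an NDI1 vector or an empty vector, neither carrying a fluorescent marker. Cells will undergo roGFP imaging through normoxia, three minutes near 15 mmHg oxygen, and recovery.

Conventional analysis examines the intermembrane space and presumes that matrix ROS still falls, which can mistake a relocated signal for a restored one. Because NDI1 faces the matrix, our primary endpoint will be matrix roGFP ΔR, defined as background-subtracted F400/F484 in late hypoxia minus that in normoxia.

We predict negative values in both empty-vector groups and positive values in both NDI1 groups, including animals retaining complex I. Since prior evidence is sparse, preliminary recordings will check these directions. Reversible oxidation specific to NDI1 will be interpreted as altered ROS compartmentalization.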